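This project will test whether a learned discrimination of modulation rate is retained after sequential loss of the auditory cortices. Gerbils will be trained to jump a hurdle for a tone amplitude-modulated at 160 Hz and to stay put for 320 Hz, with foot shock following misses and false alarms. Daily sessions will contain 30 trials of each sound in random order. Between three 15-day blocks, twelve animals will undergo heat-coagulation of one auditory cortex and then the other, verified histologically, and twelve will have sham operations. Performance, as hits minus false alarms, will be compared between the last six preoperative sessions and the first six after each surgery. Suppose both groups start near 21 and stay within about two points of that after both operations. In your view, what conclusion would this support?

What would I see if the discrimination were gone? With the sounds in random order, an animal would jump equally often to both and score around zero, however eager or reluctant it was. Response bias can affect hits minus false alarms, but a score of 21 requires at least 21 hits and no more than 9 false alarms out of 30 each. Bias cannot manufacture that. It could hide a modest change in sensitivity, which I would check from the separate rates, but not a substantial loss.

Next I wonder whether the animals could lose the task and relearn it, since shocks continue during testing. Yet just one session at chance would lower a six-session mean by 3.5 points if the others stayed at baseline. Relearning would have to be almost immediate to fit these numbers, so retention is much the likelier explanation. The first postoperative trials would show any brief dip. The shams also show no large practice gain that might be concealing a deficit.

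I also ask what the animals actually hear. Changing the modulation rate moves the spectral sidebands, so they might use spectral spacing as well as temporal periodicity. That limits what I could say about the neural code, but either way they are still distinguishing the sounds they were trained on.

I would conclude that the learned 160 versus 320 Hz discrimination is retained, with little or no impairment, after sequential removal of both auditory cortices. Given histologically complete lesions, the remaining structures, most plausibly subcortical auditory pathways, are sufficient to support it. I would not extend that to initial learning, slower or more closely spaced rates, or simultaneous bilateral loss, since training between operations may allow compensation. Nor would it show that the cortex plays no part in intact animals.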